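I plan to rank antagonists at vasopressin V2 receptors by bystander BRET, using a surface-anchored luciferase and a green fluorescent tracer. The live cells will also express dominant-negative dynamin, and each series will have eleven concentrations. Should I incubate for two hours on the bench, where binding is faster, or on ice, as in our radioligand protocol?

Your test compounds will have hours to act on the cells that generate your signal. Whenever that happens, a change in the signal's production can pass for a change in the thing measured. Yeast given mating pheromone, for instance, can accumulate extra fluorescent reporter regardless of its promoter, so unregulated genes look induced.

Your BRET depends on how many receptors are exposed, and inhibiting dynamin doesn't stop more arriving. An antagonist that increased their number would conceal its own binding. With β2-adrenergic receptors at room temperature, low doses of ICI118,551 actually lift BRET above tracer alone, possibly for this reason, and ice removes the hump.

I would favour ice, although for V2 that needs checking. Run both temperatures once for each antagonist, with tracer-only wells, and read promptly. If a low-dose rise vanishes in the cold, do the whole ranking there. Confirm that incubating beyond two hours leaves the IC50 unchanged, and measure tracer Kd at the same temperature.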